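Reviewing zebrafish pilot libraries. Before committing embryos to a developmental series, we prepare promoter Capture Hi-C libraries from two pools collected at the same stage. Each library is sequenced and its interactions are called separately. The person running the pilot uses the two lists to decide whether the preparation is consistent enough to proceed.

Counting only identical fragment pairs could condemn good libraries, because sparse sampling shifts peaks.

1. Note the caller. Exact agreement ranges from below 10% (ChiCMaxima) to around 50% (GOTHiC), and higher need not mean better loops.
2. Plot distances to the other pool's nearest same-bait call to choose a tolerance, typically 20 kb.
3. Report exact and tolerant agreement with denominators. Tolerance recovers shifted peaks but cannot resolve individual enhancers.
4. Overlay normalized, smoothed bait profiles before deciding, since results elsewhere are mixed and these rates may not apply here.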